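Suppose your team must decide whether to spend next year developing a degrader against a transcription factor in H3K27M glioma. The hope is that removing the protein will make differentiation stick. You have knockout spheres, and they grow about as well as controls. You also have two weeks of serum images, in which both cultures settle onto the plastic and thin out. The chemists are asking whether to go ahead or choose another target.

What would tell you that differentiation had stuck? You would have to wait and see whether the spheres came back. Your pictures end during the die-off, before controls have had their chance, and dropping the target now could mean abandoning a good one.

So take a million cells that have never seen serum, put them in a T25 with DMEM/F-12 and 10% FBS, and leave out the stem supplements. Whenever you feed, give the floating cells back. Then wait until week four or five and count floating spheres, ten random fields per flask, in three independent experiments. You may find that controls have rebounded while knockouts have nothing.

When you later blot for the protein, give spheres and attached cells their own lanes. Attached controls can silence it, and a mixed lysate could persuade you that your target hardly matters.

Remember that we know this from very few lines. If your controls never rebound, you have no verdict. If only the knockouts fail, and restoring the gene brings back at least some spheres, you have evidence worth taking to the chemists.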